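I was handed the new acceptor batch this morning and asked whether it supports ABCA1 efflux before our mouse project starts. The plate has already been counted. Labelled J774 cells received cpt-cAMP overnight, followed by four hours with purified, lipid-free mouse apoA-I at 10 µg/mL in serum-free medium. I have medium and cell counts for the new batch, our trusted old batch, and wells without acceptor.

The obvious first move is to read blank-corrected efflux as mostly ABCA1. Is that safe? It would mislead me with apoB-depleted mouse serum, where mature HDL collects cholesterol by other routes and ABCA1 may account for just a tenth of the total. But my wells contain only lipid-free apoA-I, which depends on ABCA1 to pick up cholesterol, so the ordinary reading holds. I'll calculate 100 × medium counts / (medium + cell counts), subtract the no-acceptor value, and compare the two batches directly.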